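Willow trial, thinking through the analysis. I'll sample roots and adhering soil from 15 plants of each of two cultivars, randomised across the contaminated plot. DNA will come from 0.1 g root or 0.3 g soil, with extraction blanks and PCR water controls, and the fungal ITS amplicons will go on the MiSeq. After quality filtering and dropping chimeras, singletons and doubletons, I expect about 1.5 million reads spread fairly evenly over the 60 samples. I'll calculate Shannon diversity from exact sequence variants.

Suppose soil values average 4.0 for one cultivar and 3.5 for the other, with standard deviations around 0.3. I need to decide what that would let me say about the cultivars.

Let's put the sequencing depth on the board first. Spreading 1.5 million reads over 60 samples gives about 25,000 each. Could that miss enough fungi to distort the comparison? We will certainly miss some rare variants, but Shannon diversity weights each by its abundance, and a variant at 0.1% should still get about 25 reads. The sampling bias is roughly the number of variants divided by twice the read count, so 500 to 1,000 variants would give about 0.01 to 0.02. Dropping singletons and doubletons trims a little more, but similarly in both cultivars at similar depths. To create a gap of 0.5, the loss would have to be far larger and fall mainly on one cultivar. Subsampling to a common depth should leave the result almost unchanged.

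Next we ask what is being counted. One fungus can carry several ITS variants, and ribosomal copy numbers differ among species, so our index describes sequence diversity. That limits the wording, but the measure is the same for both groups. It also combines richness and evenness, so a lower value could reflect one dominant fungus as well as fewer kinds.

Now we size the difference. With 15 plants per cultivar and standard deviations of 0.3, its standard error is about 0.11. The gap of 0.5 gives t of about 4.6 and a 95% interval of roughly 0.28 to 0.72. Assuming natural logarithms, the means correspond to about 55 versus 33 equally abundant variants, a ratio of 1.65.

We can say that the first cultivar supports higher fungal ITS diversity in its root-adhering soil in this plot at this sampling time, and randomisation justifies attributing that to cultivar. The root communities need their own comparison, and higher diversity alone does not show better plant health or remediation.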